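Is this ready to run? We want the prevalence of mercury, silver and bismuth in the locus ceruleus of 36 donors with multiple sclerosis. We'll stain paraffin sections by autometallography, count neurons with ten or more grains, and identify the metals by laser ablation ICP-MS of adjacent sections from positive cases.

Your negatives get just one test, and it depends on what the target is attached to. Such tests can mistake a different form for absence. For unexplained reasons, some antibodies detect an HIV protein subunit on blots when it's free, but overlook it within its precursor.

Autometallography requires reactive inorganic deposits, so donors with other compounds would never reach the laser, and your prevalence would read low.

Make two changes. Give all 36 both tests, since each catches cases that the other misses. Sensitive as the stain is, the limited evidence suggests that over half its negatives will map positive, mainly for silver, probably because of chemical form. Also, maps only nominate metals for the grains. Before assigning silver, restain an adjacent section after removing silver with potassium cyanide, and check that the grains are gone.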